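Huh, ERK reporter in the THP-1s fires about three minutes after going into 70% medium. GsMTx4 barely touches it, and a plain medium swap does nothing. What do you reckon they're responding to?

My best bet is swelling-induced ATP release acting on P2Y receptors. THP-1s respond strongly to nucleotides, and three minutes fits. Your swap control argues against shear, and the GsMTx4 result makes Piezo1 less likely without excluding membrane tension. Tension may barely rise in 70% medium, though, since leukocytes have spare membrane to unfold. That varies with cells and conditions, so measure tether force before attributing the response to tension.

Next I'd consider other consequences of swelling, such as chloride efflux through VRAC or integrin and Src signalling. After that comes the dilution itself, since adding water also lowers salt.

First, try 70% medium restored to its original osmolarity with about 90 mM mannitol. If ERK still fires, look at the lowered ions. In the same session, run the shock with apyrase at 5 to 10 U/mL, added 15 minutes beforehand and kept in both solutions. Losing the response points to released nucleotides. Include 10 µM ATP with and without apyrase to check that the cells respond and the enzyme works, then follow up with the P2Y2 antagonist AR-C118925.

If apyrase does nothing, try 10 to 20 µM DCPIB for VRAC in serum-free medium, then 10 µM PP2 for Src. DCPIB has off-target effects, so confirm any hit by LRRC8A knockdown.

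Give one well 100 nM trametinib too. Swelling can shift translocation and FRET readouts by itself, so a signal that survives MEK inhibition is probably a reporter artefact.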